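When does a second measurement tell you almost nothing? Aim a fine X-ray beam at a metal hotspot in a leaf, then somewhere quieter, and the chemistry may match. But only fairly rich spots give a usable signal, so you may have skipped most of the metal twice.

Or estimate how different two fish populations are from pooled DNA on arrays. The difference can come out inflated, possibly in part because rare variants go undetected, and reserved pools will repeat the inflation. Each time, the confirmation inherits the original defect.

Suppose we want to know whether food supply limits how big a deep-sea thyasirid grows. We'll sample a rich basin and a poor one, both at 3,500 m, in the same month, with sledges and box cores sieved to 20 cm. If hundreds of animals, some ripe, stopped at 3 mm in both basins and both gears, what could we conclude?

We'd have four matching answers, all from surface mud. Our gear chooses animals much as the beam chooses spots, and the second gear, like the reserved pools, may repeat the bias. Larger individuals, possibly deeper, rarer or patchier, could live in either basin, and we might wrongly dismiss food.

We could conclude that these animals mature by 3 mm. We couldn't call that their full-grown size or form, because thyasirids can keep growing and changing after maturity. So get deep-digging, large-volume trawls from both basins, identify big shells by larval shell or DNA, and compare maxima gear by gear. Otherwise, report the observed limits and say that the effect on final size is unresolved.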